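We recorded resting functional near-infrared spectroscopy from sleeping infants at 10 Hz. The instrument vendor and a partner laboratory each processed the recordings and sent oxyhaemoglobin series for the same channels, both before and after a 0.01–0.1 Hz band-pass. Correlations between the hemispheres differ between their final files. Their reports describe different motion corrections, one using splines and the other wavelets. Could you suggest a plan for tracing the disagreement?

Begin by establishing what was done to the files, because a report can list a band-pass that never reached the export. If that happened at one provider, your apparent comparison of splines with wavelets would also compare filtered with unfiltered signals.

Pair each provider's before and after files for every infant, and find the maximum absolute difference over all channels and time points. If it is zero, the advertised step made no difference to those files.

Then compute power spectra at the export's sampling rate. Properly band-passed series will fall away above 0.1 Hz, with the heartbeat peak strongly suppressed. This also reveals whether an identical pair is filtered or unfiltered.

Once you have confirmed unfiltered series from both providers, run the same band-pass over them. Express the interhemispheric correlations as z = arctanh(r), and compare each infant's provider gap with the one in the delivered files. Report that change first. Its size cannot be borrowed from fMRI, because your instrument samples physiological noise differently. To investigate whatever is left, change the motion correction while holding everything else constant.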